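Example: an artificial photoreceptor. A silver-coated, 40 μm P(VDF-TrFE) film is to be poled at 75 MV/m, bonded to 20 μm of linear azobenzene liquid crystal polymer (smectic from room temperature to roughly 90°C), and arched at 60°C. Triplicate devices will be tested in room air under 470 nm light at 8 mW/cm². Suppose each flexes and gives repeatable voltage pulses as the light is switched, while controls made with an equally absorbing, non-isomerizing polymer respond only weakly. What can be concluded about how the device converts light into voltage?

The results support conversion in two steps: azobenzene photoisomerization turns light into mechanical strain, and the piezoelectric film turns that strain into voltage. Blue light drives the azobenzene groups between their trans and cis forms, changing their packing and orientation. The liquid crystal layer deforms, flexing the arch and straining the poled P(VDF-TrFE), which changes the charge at its electrodes. Pulses appear on switching because that is when the strain changes, and the signal then decays as charge leaks through the measuring circuit.

Could the light instead be heating the polymer through its phase transition, which would also make it flex? That would take a rise of about 65 to 70°C. The illumination supplies only 80 W/m², and a thin film in room air loses roughly 10 W/m² per degree from each face. Even with complete absorption, it would warm by only about 4°C, more than tenfold short of what is needed. The polymer stays smectic.

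A few degrees of warming can give some thermal expansion and pyroelectric voltage, but the equally absorbing control receives the same heat and responds only weakly. Heating therefore makes a minor contribution, and the device works mainly as a photoisomerization-driven actuator coupled to a piezoelectric transducer.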